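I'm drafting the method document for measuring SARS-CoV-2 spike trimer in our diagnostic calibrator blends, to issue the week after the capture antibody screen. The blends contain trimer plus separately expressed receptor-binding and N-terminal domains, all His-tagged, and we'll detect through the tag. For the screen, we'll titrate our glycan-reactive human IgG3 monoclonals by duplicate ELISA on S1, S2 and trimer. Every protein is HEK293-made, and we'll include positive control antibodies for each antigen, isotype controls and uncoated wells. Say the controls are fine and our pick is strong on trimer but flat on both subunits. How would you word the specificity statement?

In the screen, the antibody meets protein stuck to plastic. In the finished assay, it sits on the plastic itself while trimer, free receptor-binding domain (RBD) and free N-terminal domain (NTD) drift past. Anything it holds through the washes carries a His tag and will be reported as trimer, so specificity rests entirely on capture.

The controls dispose of several worries. Positive antibodies show that S1 and S2 coated, while isotype controls and uncoated wells argue against general stickiness. HEK293 expression throughout avoids a mismatch between insect and mammalian glycosylation.

Does a flat S1 curve then clear the two domains that S1 contains? For an ordinary protein epitope, that would be a reasonable inference. But this antibody recognises glycans, and each construct makes its own journey through the Golgi, where folding and neighbouring surfaces determine which sugars the enzymes can reach. An isolated NTD or RBD can therefore carry different glycans from the same sequence within S1, or expose ones that S1 hides. Neither has been in the screen.

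Nor does the trimer signal establish a quaternary epitope. A flexible IgG3 may simply need suitable glycans close enough for both arms to bind. Adsorbed S1 could fail to present them, while a soluble domain, especially a dimerised or aggregated one, could succeed on a dense antibody coat. Cross-reaction is only a risk, but it would bias the calibrator values unnoticed.

Before issuing, I would run one plate in the actual capture format, testing the blend lots of RBD and NTD up to their highest working concentrations, both alone and added to a fixed low amount of trimer. If they read as blank alone and leave trimer recovery within tolerance, write: "The capture antibody bound spike trimer, with no detectable binding to S1 or S2 by direct ELISA. In the capture assay, isolated RBD and NTD gave no detectable signal or interference at up to [tested concentrations]."

If either domain gives signal or shifts recovery, choose another capture antibody. Until that plate is read, only the first sentence is supported, and the document should not say "trimer-specific."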